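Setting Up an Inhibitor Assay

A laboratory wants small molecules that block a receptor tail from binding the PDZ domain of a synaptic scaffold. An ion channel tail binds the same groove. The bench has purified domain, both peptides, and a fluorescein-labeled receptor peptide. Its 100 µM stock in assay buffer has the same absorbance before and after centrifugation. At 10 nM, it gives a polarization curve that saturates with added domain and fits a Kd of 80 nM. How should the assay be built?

The usual approach is to use the labeled peptide of interest as the tracer. Its flaw is that a dye can make a peptide insoluble, and a weak binder stays mostly free unless you add enough protein to make inhibitors look weaker. In those cases, you would label a tighter partner for the same site.

Neither problem is present here. The labeled receptor peptide stays dissolved far above its working concentration and binds tightly. Use it, and leave the channel peptide aside.

Calculate total protein as P = Kd × f/(1 − f) + f × L, where f is the fraction of tracer bound and L is total tracer. Half binding of 10 nM tracer requires 80 + 5 = 85 nM domain.

Titrate unlabeled receptor peptide to about twenty times its expected inhibition constant, and require a sigmoidal fall toward free-tracer polarization. Fit the full competitive equilibrium, because the IC50 overstates that constant. Recheck the conditions in plates with DMSO, then screen and confirm hits by pull-down.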